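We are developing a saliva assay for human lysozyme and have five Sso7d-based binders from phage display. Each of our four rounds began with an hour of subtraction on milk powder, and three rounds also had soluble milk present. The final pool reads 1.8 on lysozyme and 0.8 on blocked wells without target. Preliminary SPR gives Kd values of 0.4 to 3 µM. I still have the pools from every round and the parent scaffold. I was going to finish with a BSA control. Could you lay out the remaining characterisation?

Your milk contains α-lactalbumin, which has the same fold as lysozyme, and your target-free wells give nearly half the target signal. Subtraction and soluble milk do not ensure that clones recognising it are gone. A clone could bind it as tightly as lysozyme and still pass your BSA control, so make it your first comparison.

1. List the proteins in every blocker you used, and look for lysozyme relatives by fold as well as sequence. Modest identity and opposite charge do not exclude cross-reaction.
2. Run each saved pool on target-coated and milk-only wells. High or rising milk signal may indicate cross-reactive clones, although it cannot identify what they bind.
3. Obtain purified bovine α-lactalbumin and record whether it is calcium-depleted, since that affects its conformation. Whole milk is no substitute, because other components might mask it.
4. Keep BSA as the unrelated protein encountered during selection. If there is room, add cytochrome c, which is positively charged like lysozyme.
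5. Titrate every clone against α-lactalbumin and lysozyme in twofold steps from about 0.08 to 10 µM, extending downward if responses saturate. Test the unrelated controls at the top concentration.
6. Put the parent scaffold through the same panel to learn whether any binding was acquired.
7. Report Kd(α-lactalbumin)/Kd(lysozyme) for each clone, using the same orientation and fitting model. A value near one means no discrimination. Mark any Kd above 10 µM as approximate, and call affinities apparent if oligomeric binders flow over a dense surface.

Binding to α-lactalbumin with negative unrelated and parent controls suggests a shared epitope. Binding to BSA or cytochrome c suggests stickiness. If no clone is selective enough, consider changing blocker and counter-selecting with purified α-lactalbumin, then measure again. There is little evidence on how often subtraction fails, and clones from one pool can differ, so test all five.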